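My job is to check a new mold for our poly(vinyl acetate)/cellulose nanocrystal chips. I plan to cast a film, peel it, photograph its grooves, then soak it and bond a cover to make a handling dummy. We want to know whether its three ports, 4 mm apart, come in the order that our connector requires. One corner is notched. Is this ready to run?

I might fear viewing the film back to front, but the notched corner fixes its orientation.

I do notice that I am judging a sealed part from an unfinished one. Early looks overrate whatever must survive later demands, as when harmful bacterial edits are still detectable after recovery but disappear with further growth. Here, cast channels lose half to three quarters of their depth on soaking and bonding, unless pressed on the mold at 90 °C for an hour. My photograph would overrate the dummy as a fluidic device.

But that matters only if the answer depends on depth. The channels may well flatten, and flattening cannot swap ports that lie millimeters apart. Their order will be the same before and after sealing. I will cast, peel, photograph and bond as planned.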